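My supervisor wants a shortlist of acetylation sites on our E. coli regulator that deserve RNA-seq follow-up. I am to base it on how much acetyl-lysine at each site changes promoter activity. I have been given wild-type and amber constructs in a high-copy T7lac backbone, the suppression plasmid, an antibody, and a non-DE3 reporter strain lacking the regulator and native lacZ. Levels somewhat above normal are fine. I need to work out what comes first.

Even without T7 polymerase, this kind of backbone can provide above-native protein that tracks IPTG, so I'll postpone any recloning. The evidence is sparse, and a blot will tell me whether it works here. I'll transform directly, induce at 0, 3, 5, 10, 15, 100 and 1000 µM, and probe equal total protein at OD600 0.6. Then I'll assay each construct at a dose giving matched abundance, beside dose-matched empty vector. Amber variants may need much more IPTG, so one shared dose could fill my shortlist with sites that merely express badly.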